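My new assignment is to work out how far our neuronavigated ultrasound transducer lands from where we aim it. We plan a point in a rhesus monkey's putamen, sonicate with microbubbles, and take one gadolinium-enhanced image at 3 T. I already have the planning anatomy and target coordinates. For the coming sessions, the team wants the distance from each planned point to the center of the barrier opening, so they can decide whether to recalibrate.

I should acquire that image with T1-SPACE, the T1-weighted 3D turbo spin echo with variable flip angles, at TR 700 ms, TE around 6.4 ms and 0.5 mm isotropic resolution.

A center is only as good as its outline. MPRAGE's tissue contrast can conceal a faint edge. FLASH reduces that contrast, but a gadolinium-filled vessel beside the putamen could drag my centroid sideways and mimic an aiming error. SPACE also suppresses flowing blood, which makes that mistake less likely.

With the dose at 0.1 mmol/kg and timing held constant, I will align each image to the plan and mark every fragment along the beam. Sluggish veins and choroid plexus can still shine, so each fragment gets inspected in three planes and against the untreated side. Then I will average the marked coordinates and measure the distance to the target.

Support for this choice is mostly visual, and not every lab sees a benefit. Before recommending recalibration, I will verify that big vessels are dark and compare early outlines with gradient echo scans acquired in alternating order.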